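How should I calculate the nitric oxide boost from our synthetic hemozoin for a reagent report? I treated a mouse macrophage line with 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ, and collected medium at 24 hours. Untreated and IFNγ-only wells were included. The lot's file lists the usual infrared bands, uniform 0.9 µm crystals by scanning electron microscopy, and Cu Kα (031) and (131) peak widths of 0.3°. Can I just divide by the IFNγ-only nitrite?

The usual approach is to dose by weight and divide by the IFNγ control, and its weakness is that equal weights of different preparations need not be equally active. Rushed, unstirred synthesis can yield aggregated nanocrystals that pass an infrared check, yet give around a threefold boost where parasite-sized crystals give around twofold.

Your lot does not have that problem. Uniform 0.9 µm crystals lie within the parasite range, and the 0.3° peaks are far from the roughly 0.8° expected of nanocrystals. The microscopy also excludes oversized crystals, which sharp peaks alone would not do. Go ahead with the ordinary calculation.

1. Convert the readings to nitrite concentrations using standards prepared in your culture medium, with the medium blank subtracted. Make sure the samples fall within the standard curve.
2. Average the technical replicates for each condition within each experiment.
3. Compare the crystal-only wells with untreated wells. Hemozoin should not raise nitrite without IFNγ, so investigate any increase before proceeding.
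4. At each dose, divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone from the same experiment.
5. Summarize those ratios across independent experiments, showing their spread, and give the absolute control concentrations as well.
6. Put the lot number, crystal dimensions and peak widths beside the results.

A value near two at the top dose would be unsurprising, but that expectation comes from a single mouse line and is no pass mark for yours. There is no reason to remake the lot or apply a size correction.

Describe the result as the activity of parasite-sized synthetic hemozoin in your cells. A claim about natural pigment would need its own comparison at equal heme doses, but your reagent report makes no such claim, and the data you have are enough.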